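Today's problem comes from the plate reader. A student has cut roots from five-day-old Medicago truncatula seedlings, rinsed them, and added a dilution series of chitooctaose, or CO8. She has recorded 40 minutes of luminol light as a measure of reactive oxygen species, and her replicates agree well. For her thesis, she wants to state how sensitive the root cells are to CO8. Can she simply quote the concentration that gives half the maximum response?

That number, the EC50, describes what she pipetted. Her cells experience less, because Medicago roots release chitinases that can destroy about half the CO8 in ten minutes. The pieces are weaker elicitors, so the cells look less sensitive than they are. Her rinse is no guarantee, since living roots retain enzyme and secrete more. She needs to slow the cutting while the CO8 is on the roots.

Here is how you do it. Rest 5 mm segments overnight in 200 µL of water per well. Exchange the water for 1 mM acetazolamide, a chitinase inhibitor, and wait 30 minutes. Parallel wells get solvent only. Aim for 0.1% DMSO everywhere, and make sure the inhibitor dissolves.

Now replace the liquid with 200 µL containing CO8, 10 µg/mL horseradish peroxidase and 20 µM luminol. Underline this next part: the inhibitor wells get 1 mM acetazolamide again. Otherwise you remove the protection just when you need it. Read immediately, for 40 minutes.

In both series, span roughly 0.1 nM to 10 µM, adjusting until you see both plateaus, and subtract that series' own CO8-free blank. Fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h sets the steepness. Allow separate tops, because protection can strengthen the burst.

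Then check your work. Follow CO8 in the bath over time, with and without inhibitor, by MALDI-TOF in a 2,5-dihydroxybenzoic acid matrix, and inspect the stock for shorter chains. Acetazolamide also inhibits carbonic anhydrases, so match pH and try it on a flg22 response and on peroxide luminescence without tissue. A change in either suggests a side effect.

She should report both EC50 values, since we cannot predict how far apart they will be. The protected one should be nearer the cells' sensitivity, although it remains an apparent value because some CO8 is still lost.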